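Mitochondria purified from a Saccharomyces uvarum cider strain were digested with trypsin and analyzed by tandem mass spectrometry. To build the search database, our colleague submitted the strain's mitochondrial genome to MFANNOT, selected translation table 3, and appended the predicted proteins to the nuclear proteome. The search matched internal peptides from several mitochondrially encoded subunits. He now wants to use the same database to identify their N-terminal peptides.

The database may lack the very peptides he is looking for. When given table 3, MFANNOT allows genes to begin at AUA, a codon that is frequent in the AT-rich upstream DNA but is not a demonstrated initiator in these mitochondria. Affected entries carry extra residues ahead of the real first methionine. Internal peptides still match, while a fully tryptic search can miss the true N-terminal peptide because it no longer sits at the start of the entry.

He should rebuild the entries in two stages. First, he should run MFANNOT with `-g 4` and keep only the coordinates. Second, he should splice the exons together and translate them with table 3, correcting the table in any exported records. The second stage is essential, because MFANNOT's table 4 proteins have leucine for threonine at CUN and isoleucine for methionine at AUA, and both errors change peptide masses.

Before searching again, he should verify that each core gene starts at AUG and agrees with curated homologs. Convincing direct evidence for another start would override that preference.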